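When is a no-addition control already treated?

In bacterial iron-uptake assays, it happens when the medium contains casamino acids. This protein digest can deliver iron through an unidentified component, so controls flourish and the benefit of an added iron carrier is concealed.

In legumes, it happens when the routine feed includes a little nitrate. That can suffice to lower transcripts for the nodules' oxygen carrier, so a test dose shows only part of its effect. Both backgrounds duplicate the treatment.

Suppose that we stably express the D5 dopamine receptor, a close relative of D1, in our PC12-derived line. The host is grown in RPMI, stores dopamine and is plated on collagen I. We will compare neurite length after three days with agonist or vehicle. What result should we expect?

Again there is a second source of the input, this time inside the cells, where changing the recipe won't remove it. Suspect high vehicle readings and an understated response. With D1, these cells grow neurites spontaneously even after selection, probably through their own dopamine, and need blockade followed by depletion. For D5, this needs checking.

1. Compare untreated parental cells with D5 cells, with and without the antagonist SCH-23390 at 10 µM. Self-stimulation should give excess outgrowth that the antagonist lowers.
2. If it does, pilot the D1 procedure, growing and plating in 10 µM haloperidol.
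3. Wash thoroughly the next day.
4. Compare agonist and vehicle for 48–72 hours, with 10 µM reserpine in both to deplete dopamine.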